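A yeast gene array nicked strongly at both ends can gain fewer copies than one given a strong nick and a weaker partner. Possibly the simultaneous breaks prevent the repair that adds repeats. I would have picked the two best cutters without thinking.

I also read that doubling the optimal sonication energy leaves bacterial extract worse at making protein, perhaps by freeing interfering material. A warm incubation and spin help restore it. Both procedures have a peak that extra effort carries you past.

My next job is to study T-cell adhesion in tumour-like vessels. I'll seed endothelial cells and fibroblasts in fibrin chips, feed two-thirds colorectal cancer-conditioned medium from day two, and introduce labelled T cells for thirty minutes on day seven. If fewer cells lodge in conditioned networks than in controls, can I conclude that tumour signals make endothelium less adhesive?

I too am choosing a forceful setting with nothing intermediate, so I could be beyond the peak. My conditioned fraction lines up with nick strength or sonication energy, and a working network with copy gain or active extract. At two-thirds, vessels distort, perfusion is unreliable and gels often detach. Cells that never arrived would look like cells that failed to stick, exaggerating any loss of adhesion. High tumour-marker expression wouldn't exclude this.

Unlike the extract, my chips have no established rescue step, so I must prevent the damage. Even half is too much, judging qualitatively from one line. I'll use one-third from 48 hours, withdraw supplemental VEGF and FGF at 24 hours, and pilot continued supplementation alongside. I'll settle the dose by day-seven passage of 70 kDa dextran before counting any T cells.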